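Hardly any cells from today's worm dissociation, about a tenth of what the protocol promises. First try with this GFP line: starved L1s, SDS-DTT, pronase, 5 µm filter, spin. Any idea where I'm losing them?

Most likely the cells never left the larvae, through weak cuticle treatment, too little pipetting or too short a digestion for this line. Look at what stayed on the filter, or at an unfiltered drop next time.

1. If you see whole larvae, use fresh SDS-DTT for two minutes, wash well, then use fresh 15 mg/mL pronase with vigorous pipetting. Check every few minutes and stop when most have opened, even if that's past the protocol's time, since some strains need up to 30 minutes.
2. If cells are plentiful before filtering but scarce afterwards, the filter is trapping them. Let carcasses settle first, pre-wet it and rinse through with medium. Try 10 to 20 µm if your cells are large.
3. If cells are in the filtrate but not the pellet, check the supernatant and respin at about 800 g for five to ten minutes, cold. The pellet may be invisible, so leave some liquid behind.
4. If there's mostly debris, they've lysed. Shorten the SDS-DTT and check that your buffer is about 340 mOsm.

On the next run, count larvae before and after the washes, since L1s stick to plastic, and save a drop at each later step. Count with a DNA stain as well as GFP, because the tiny cells are easily missed and your reporter may label only a small fraction of the promised total. If every step looks fine, scale up the starting pellet.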